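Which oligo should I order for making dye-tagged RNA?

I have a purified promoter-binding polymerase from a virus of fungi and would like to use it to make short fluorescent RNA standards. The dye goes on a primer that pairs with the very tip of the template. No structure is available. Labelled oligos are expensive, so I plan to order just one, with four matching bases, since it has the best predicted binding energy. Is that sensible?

Best answer: Buy small amounts of two primers first, with two and three matches and everything else constant. Your energy calculation assumes that every template base is available, whereas the protein may tuck one into a pocket.

A primer reaching past the base in the incoming nucleotide site (+1) can then give some product in an incomplete mix, yet none when that base's matching NTP arrives. The NTP probably displaces it, although this is an inference from one other polymerase. Yours may be more forgiving if its template slides.

Treat template bases 2 and 3 as candidates for +1. For each, omit the matching NTP if the template still allows extension, add it back, and finally supply all four. Choose the primer that works with all four, since your preparations will need them. A disappearing band calls for less overlap.

Include a lane without primer and another with a dinucleotide complementary to the first two template bases. The first can be blank even with healthy enzyme, while product in the second confirms activity.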